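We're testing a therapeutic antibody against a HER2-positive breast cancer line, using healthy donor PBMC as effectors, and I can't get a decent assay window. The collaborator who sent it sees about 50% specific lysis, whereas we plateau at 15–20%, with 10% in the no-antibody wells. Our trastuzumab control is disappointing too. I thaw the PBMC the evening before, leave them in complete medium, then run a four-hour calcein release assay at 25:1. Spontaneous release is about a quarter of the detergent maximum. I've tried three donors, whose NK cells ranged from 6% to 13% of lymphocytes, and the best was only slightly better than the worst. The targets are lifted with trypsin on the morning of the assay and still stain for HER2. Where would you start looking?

I'd start with the effectors. Weak trastuzumab killing points to the assay, and 25:1 PBMC gives you at most 1.5 to 3 NK cells per target, weakened by freezing. Ask whether your collaborator uses fresh, purified or IL-2-activated cells, which could explain the whole gap.

- Check NK viability and CD16 after the overnight rest, and count live cells then. Try fresh PBMC at 50:1 and 100:1, or negatively selected NK cells at 5:1 and 10:1. Overnight IL-2 at about 100 U/ml helps thawed cells, but also raises background.
- If your medium contains human serum, its IgG competes for CD16. Wash the cells and run the assay in heat-inactivated FBS, ideally low-IgG.
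- Your targets may have modest HER2 or resist killing, since positive staining doesn't establish high density. Compare them with SK-BR-3 or BT-474, and try lifting with EDTA.

For the quickest answer, run fresh and thawed cells from one donor across those ratios, with no antibody or 1 µg/ml trastuzumab, plus K562 wells. Poor K562 killing implicates general effector fitness, while good killing points to CD16, serum or targets. Spin the plate at 100 g for a minute to bring the cells together.

Your spontaneous release is acceptable for calcein. If the window stays narrow, get your collaborator's target stock and screen for CD16 158V donors, or use CD16-expressing NK-92 cells.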